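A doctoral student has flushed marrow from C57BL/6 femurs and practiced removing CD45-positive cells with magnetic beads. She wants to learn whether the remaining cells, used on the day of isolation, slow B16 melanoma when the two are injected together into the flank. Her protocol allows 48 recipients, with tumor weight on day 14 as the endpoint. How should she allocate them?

The allocation follows from what a tumor weight records. Write the mean weight as W = W₀ × f(r), where W₀ is the weight without stroma and r is the number of stromal cells per tumor cell. We know that f(0) = 1, but each treated group reveals f at just one other point.

Testing only a generous dose assumes that f keeps falling. Instead, it can sit clearly below 1 at r = 0.1, approach 1 at equal numbers and be indistinguishable from 1 at r = 2. Active and inactive preparations then look alike at high doses, and only a low dose separates them.

She should therefore give every mouse 10⁶ melanoma cells, with 0, 10⁵, 10⁶ or 2 × 10⁶ stromal cells, in groups of twelve. Her primary comparison is 10⁵ against none, and any null at a high ratio should send her downward in dose.

This curve is not established everywhere, and laboratories disagree. She can check it by dividing each group's mean by W₀ and repeating the best dose with new donors.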